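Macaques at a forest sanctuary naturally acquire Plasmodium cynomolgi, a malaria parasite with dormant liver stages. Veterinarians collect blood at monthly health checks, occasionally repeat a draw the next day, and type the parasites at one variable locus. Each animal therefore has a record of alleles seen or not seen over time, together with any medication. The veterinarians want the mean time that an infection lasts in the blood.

An allele seen at two visits looks the same whether it persisted in the blood or cleared and returned from the liver. The analysis follows from that ambiguity.

Let q be the chance of detecting an allele that is present. Given continuous infection, the record positive, negative, positive has probability q²(1−q). Given two short episodes covering only the positive visits, it has probability q². Which history wins depends on how probable the model makes clearance and relapse, yet those rates are learned from the same ambiguous records. Short duration with rapid relapse can thus stand in for long duration with slow relapse.

This algebra does not prove a direction of error. That comes from vivax simulations, where splitting prevails and both duration and time to relapse are underestimated. They cover one model family with constant detection and relapse rates, and misspecification may contribute, so macaques need their own check.

To build the full model, give each allele an acquisition rate and add relapse and liver-clearance rates. Let an episode outlast time t with probability exp[−(t/s)^k]. Its mean is d = sΓ(1+1/k), so s = d/Γ(1+1/k). Since infection status rarely changes overnight, next-day draws supply the prior for q. Sample episode boundaries and parameters together by MCMC, incorporating medication and its prophylactic tail.

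Because posterior width cannot reveal splitting, measure the mapping from truth to estimate directly. Simulate monthly records over d, k, q and relapse rate, taking d to several multiples of its estimate. Refit with the original priors and plot the mapping. Every d that maps near the observed estimate is a candidate. Map other species separately, because low q or small k can shorten estimates even without relapses.

Truly brief episodes should leave mostly solitary positives and a similarly short estimate when relapse is disabled, so check both, remembering that low q also isolates positives. Omit alternate checks to assess spacing.

If long durations are not recovered, the estimate is a probable lower bound on mean detectable duration, and the truth may far exceed its interval. Relapse frequency is then probably exaggerated, species rankings are unsupported, and recurrences can be classified only probabilistically.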